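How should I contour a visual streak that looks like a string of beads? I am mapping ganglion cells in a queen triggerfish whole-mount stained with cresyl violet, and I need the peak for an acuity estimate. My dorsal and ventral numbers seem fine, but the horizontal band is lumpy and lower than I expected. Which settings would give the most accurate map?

Most people would increase the smoothing, but that cannot restore uncounted cells. Suspect leftover vitreous, which can grip the meridian and keep stain from the streak. It can produce beads and underestimate the peak two- to threefold while sparing the periphery. Look between the beads under the microscope. If cells are paler there than peripherally, treat those counts as missing and mount another retina, carefully cleaning its centre. Contour and calculate acuity only once staining is even. Beads can be real, but they must reappear in clean preparations before you believe them.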